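Preserving a specimen can remove real structures and create false ones. Fixation strips fine protrusions from certain clock neurons in fruit flies, probably because thin membranes are poorly stabilised. The branches still look intact, so nothing warns the observer that counts are low.

Conversely, formaldehyde sticks isolated nerve terminals together, probably through continued crosslinking, and unrelated particles then pass for synapses. In either case, a convincing image records the treatment as well as the biology.

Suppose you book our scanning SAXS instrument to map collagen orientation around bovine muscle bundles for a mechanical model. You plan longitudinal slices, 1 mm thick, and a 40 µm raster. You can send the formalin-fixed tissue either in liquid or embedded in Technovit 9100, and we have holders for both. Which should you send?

Your map relies on one fine structure surviving preparation, and chemical treatment can disturb such detail beneath an intact outline. Like the fly's branches, your bundles could look excellent in resin while the signal you need is missing, leaving your model short of collagen. Like the clumped terminals, what remains would have misleading dimensions.

Send the tissue in liquid, since formalin alone leaves the peaks near native. Technovit can remove collagen's periodic peaks completely while retaining both myofilament peaks at roughly 1.4 times native q. The evidence is sparse and the mechanism unknown, but neither durability nor an ethanol test predicts survival. Include an unprocessed reference. If you also send blocks, ask us to confirm a 64–67 nm repeat in summed meridional profiles before mapping collagen in them.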